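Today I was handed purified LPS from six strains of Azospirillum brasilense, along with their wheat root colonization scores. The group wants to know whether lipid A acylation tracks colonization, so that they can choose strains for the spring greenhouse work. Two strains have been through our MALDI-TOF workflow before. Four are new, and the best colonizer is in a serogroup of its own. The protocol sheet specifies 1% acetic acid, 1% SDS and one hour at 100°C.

Any correlation I calculate assumes that each spectrum represents its strain. My first impulse is to run all six together, since they are one species. But the recipe can fail on an individual strain, and I would never see the leftover LPS by MALDI-TOF. If the best colonizer releases a skewed fraction, we could plan the greenhouse work around an artifact. Its serogroup is only a hint, and the frequency of resistance is unknown, so I will check all four newcomers. I need spare LPS and two extra days.

First, I will put a little of each through the written protocol, next to a strain that I know cleaves.

Second, I will run matched amounts of treated and untreated LPS on SDS-PAGE, add a lane of untreated LPS diluted tenfold, and silver-stain. This is the deciding step. A residual ladder dimmer than the diluted one means that roughly nine tenths or more has cleaved. If a sample is rough, I will watch its intact band.

Third, anything that keeps its ladder goes to 2% acid and 2% SDS, and then to 4% of each if it must. At each strength I will pull aliquots for the gel every hour for four hours at 100°C.

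Fourth, each main sample gets the lightest treatment that erases its ladder. Treating everything harshly could remove the very acyl chains I am counting.

Fifth, wherever I escalated, I will request an independent LPS preparation, heat it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and see whether the spectra agree.

Sixth, I will look for lost phosphate (80 Da), aminoarabinose where present (131 Da), and acyl chains. Two acid methods might do identical harm, so an easily cleaved strain will get both the standard and the stronger treatment.

Only then will I plot acylation against colonization, listing the conditions beside each strain.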